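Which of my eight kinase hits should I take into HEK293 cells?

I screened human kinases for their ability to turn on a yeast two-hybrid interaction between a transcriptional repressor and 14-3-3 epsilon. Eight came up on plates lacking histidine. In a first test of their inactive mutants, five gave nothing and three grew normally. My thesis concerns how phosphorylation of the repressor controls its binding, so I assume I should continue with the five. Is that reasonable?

Two-hybrid growth shows only that enough bait and prey came together to pass a threshold. If a kinase both connects them physically and phosphorylates the bait, the connection alone may pass it. Your three growing mutants therefore leave phosphorylation unresolved, especially with a prey that binds as many kinases as 14-3-3 does. I would proceed like this.

1. Confirm all eight, including inactive-kinase and empty-prey controls. Only failure to reproduce or growth without prey justifies removal. Mark the three as "activity dispensable in yeast, phosphorylation undetermined" if they hold up.

2. Look for prey binding by co-immunoprecipitation, using both versions of each kinase. A binder could be a bridge and still modify your repressor.

3. Take every confirmed hit into HEK293 cells. This is the choice that matters most. Express the repressor with the active enzyme, the inactive enzyme or vector, checking that levels are comparable. Immunoprecipitate it and normalize its phosphoprotein stain signal to its total protein signal.

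4. Apply equivalent lysates to beads carrying recombinant 14-3-3 epsilon, and normalize retained repressor to input.

5. Keep kinases for which both readouts are higher with the active enzyme than with either control, by more than the spread between replicates. Write "not detected" for the remainder, since a single site may barely change the overall stain.

6. Run a dose series of active and inactive kinase in a repression reporter assay. Do the easiest cases first, namely those that depended on activity in yeast and showed no prey binding.

The observations behind this advice are sparse and give no error rate, so see for yourself how well your plates predict the cell results. Even your favoured five could disappoint. In the thesis, call the successes candidates until a non-phosphorylatable repressor establishes the site, purified proteins establish direct phosphorylation, and disturbing the endogenous kinase establishes relevance.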